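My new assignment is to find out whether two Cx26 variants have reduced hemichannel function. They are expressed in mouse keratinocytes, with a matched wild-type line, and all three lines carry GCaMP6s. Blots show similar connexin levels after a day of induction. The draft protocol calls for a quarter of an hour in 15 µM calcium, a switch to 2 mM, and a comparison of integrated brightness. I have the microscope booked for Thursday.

Ordinarily one would keep calcium this low to give weak channels every chance to open, but that could make even wild type look feeble. Integrated brightness in keratinocytes can rest largely on a late, wide wave following the entry spike, possibly a boost from internal stores. That wave can be present after 60 µM yet absent after 20 µM, so our 15 µM risks leaving me three small, indistinguishable areas.

Little is known about how widely this holds, so Thursday goes to checking our wild-type mouse line. I'll compare 15, 40, 60 and 100 µM on fresh cultures, pairing each with a 100 µM flufenamic acid control. After the switch I'll record ten minutes, looking for a second peak near 2–3 minutes, then add about 0.4 µM ionomycin. I'll normalize the baseline-corrected signal to the ionomycin response and integrate up to that addition.

All three lines will then get the concentration that keeps the wave and shows block most clearly. I won't read area ratios as conductance ratios, since amplification may be nonlinear.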